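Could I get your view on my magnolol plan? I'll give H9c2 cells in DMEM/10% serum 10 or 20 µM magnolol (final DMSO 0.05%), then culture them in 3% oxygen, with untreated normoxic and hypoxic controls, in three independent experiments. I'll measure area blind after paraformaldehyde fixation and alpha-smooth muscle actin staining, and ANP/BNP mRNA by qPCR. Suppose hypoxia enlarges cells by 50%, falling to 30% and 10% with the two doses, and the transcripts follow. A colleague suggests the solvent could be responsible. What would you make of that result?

The solvent suggestion has a plausible basis, because DMSO can scavenge radicals and alter cell growth, and the untreated hypoxic control contains none. However, 0.05% is only about 7 mM, a level at which cultured cells usually show little change in size. To explain the whole result, it would have to remove four fifths of the hypoxic enlargement, which is very unlikely.

The dose comparison is more decisive. Both magnolol groups receive the same final DMSO concentration, so solvent alone cannot explain the fall from 30% to 10% enlargement. Even if DMSO caused the entire first step, from 50% to 30%, the second would still depend on magnolol. The matching fall in ANP and BNP transcripts also supports a reduced hypertrophic response over a simple change in cell spreading.

The result would therefore indicate that magnolol reduces hypoxia-induced hypertrophy in H9c2 cells in a dose-dependent manner, by about 40% at 10 µM and 80% at 20 µM relative to untreated hypoxic cells. Adding 0.05% DMSO to the controls would make those percentages strictly vehicle-matched, but is unlikely to alter the conclusion.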